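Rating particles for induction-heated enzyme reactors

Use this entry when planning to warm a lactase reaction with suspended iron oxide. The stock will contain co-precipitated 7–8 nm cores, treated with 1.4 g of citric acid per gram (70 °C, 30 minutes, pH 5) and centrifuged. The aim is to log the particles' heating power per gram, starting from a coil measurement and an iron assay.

1. Use magnetic oxide mass, because often roughly half this stock's iron is nonmagnetic and counting it underrates the particles.
2. Measure a known volume's moment at 250 K, up to 5.5 T. Subtract water's signal and extrapolate the high-field line to zero field to exclude paramagnetic iron.
3. Calculate c = intercept/(σ × aliquot volume). Record the assumed core magnetization, σ = 50 A·m²/kg, since ratings scale with it.
4. Compare 0.7c with assayed iron to check the shortfall.
5. Log power/(c × heated volume).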